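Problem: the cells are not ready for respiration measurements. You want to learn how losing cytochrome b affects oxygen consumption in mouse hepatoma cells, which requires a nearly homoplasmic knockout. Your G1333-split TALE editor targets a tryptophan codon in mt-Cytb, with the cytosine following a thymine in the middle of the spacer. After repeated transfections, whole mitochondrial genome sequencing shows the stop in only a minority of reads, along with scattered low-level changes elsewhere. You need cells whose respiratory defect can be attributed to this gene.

Editing frequencies from a G1333 pair depend on which TALE carries each deaminase half, because orientation influences which strand is edited. Simply adding plasmid or rounds can accumulate unrelated mutations that confound respiration measurements.

First, check the constructs. This tryptophan's target cytosine is on the heavy strand, so the light-strand TALE should carry G1333-C and the heavy-strand TALE should carry G1333-N. Rebuild them if they are reversed. The rule has been checked in only one mouse line, so compare both orientations in fresh cells, sorted and sequenced after a week.

Next, calculate the mean non-target cytosine-to-thymine frequency and divide it by the untreated value. If the ratio is well above one, reduce expression by placing a hammerhead ribozyme between the stop codon and polyadenylation signal, linking the monomers with T2A, or both. Aim for about background, and confirm that target editing remains useful.

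Finally, restart from unedited cells. Allow about four rounds to approach homoplasmy, possibly more at reduced expression, and resequence the whole mitochondrial genome before measuring oxygen consumption.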